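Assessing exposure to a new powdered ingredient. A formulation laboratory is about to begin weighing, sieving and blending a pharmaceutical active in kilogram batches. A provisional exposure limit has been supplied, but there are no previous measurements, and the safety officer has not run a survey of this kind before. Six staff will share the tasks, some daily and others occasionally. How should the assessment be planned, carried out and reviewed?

Start with containment, then verify it with personal sampling, ideally on a surrogate powder before the active arrives. Have an occupational hygienist review the plan and attend the first survey.

1. Confirm the limit's basis, averaging period and any sensitisation or skin hazard. Kilogram handling generally needs ventilated enclosures and closed transfers, with isolators usual below about 1 µg/m³.
2. Arrange a validated analytical method that measures a tenth of the limit or less. Weighing filters is rarely sensitive or specific enough.
3. Run three trials with lactose or naproxen sodium, including cleaning and waste handling.
4. Sample the first real batches in the breathing zone, typically with IOM inhalable heads at 2 L/min. Check that any alternative head suits the particle size, as some undersample coarse dust. Collect at least six full-shift samples per similarly exposed group over several days, separating daily and occasional users if their work differs. Sample the most exposed staff repeatedly, since people doing the same task can have quite different exposures.
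5. Add task samples, field blanks and surface wipes. Note what each person does, particularly during sieving and cleaning, which often dominate exposure.
6. Provide powered or fit-tested respirators, gloves and coveralls until control is demonstrated.
7. Compare each group's estimated 95th percentile with the limit, using EN 689 or Expostats. If it is close or above, improve containment at the worst task and resample.

Share the results with staff and agree health surveillance with occupational health. Repeat within a year, or sooner if the scale, process or limit changes.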